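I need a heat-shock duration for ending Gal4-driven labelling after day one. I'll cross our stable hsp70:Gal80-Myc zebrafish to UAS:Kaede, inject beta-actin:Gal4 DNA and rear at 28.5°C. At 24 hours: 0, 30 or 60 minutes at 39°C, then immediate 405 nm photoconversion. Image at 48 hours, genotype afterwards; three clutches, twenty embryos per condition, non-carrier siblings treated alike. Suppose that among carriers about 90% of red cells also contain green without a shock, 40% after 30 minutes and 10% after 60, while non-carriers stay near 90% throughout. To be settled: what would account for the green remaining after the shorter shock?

The remaining green most likely reflects too little Gal80 after 30 minutes to keep Gal4 blocked until 48 hours. Use 60 minutes, which ends detectable new labelling in about nine of ten cells.

Green in a red cell marks Kaede that matured after photoconversion. Injected DNA is inherited unevenly, so Gal4 levels vary widely, and Gal80 must bind Gal4 in proportion to its amount. A small pulse will leave Gal4-rich cells partly active, and others will resume transcription as Gal80 decays and Gal4 keeps being made. Existing Kaede mRNA and immature protein can add some green, but both shocks share that carryover, so it better explains the residual 10%.

Could hsp70 leak at 28.5°C be starting repression early? Leak strong enough to matter would lower the green fraction in unshocked carriers, yet they match non-carriers at 90%, so the shock is what controls the switch. Non-carriers also stay near 90% after heating, which shows that the decline depends on Gal80 and is not heat damage to Kaede expression.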